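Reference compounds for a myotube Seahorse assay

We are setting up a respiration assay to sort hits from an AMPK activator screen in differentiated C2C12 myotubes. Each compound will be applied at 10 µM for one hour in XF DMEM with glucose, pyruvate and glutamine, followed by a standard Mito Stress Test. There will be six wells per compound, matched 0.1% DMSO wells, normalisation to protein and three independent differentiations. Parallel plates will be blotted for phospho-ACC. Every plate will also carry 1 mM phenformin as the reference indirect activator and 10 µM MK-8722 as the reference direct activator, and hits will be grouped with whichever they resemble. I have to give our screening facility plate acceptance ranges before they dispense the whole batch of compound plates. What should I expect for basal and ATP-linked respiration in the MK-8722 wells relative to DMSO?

AMPK activation alone should change respiration rather little in an hour. That is too short to build appreciable mitochondrial mass, and although ACC phosphorylation favours fat oxidation, your medium supplies no fatty acid. On that mechanism, basal and ATP-linked respiration would sit near DMSO, while phenformin would lower both sharply.

The difficulty is applying that expectation to 10 µM. MK-8722 activates purified AMPK at a few to a few tens of nanomolar, so you are a hundredfold or more above that. Cells need more than purified enzyme does, but your medium as described has no serum or albumin to bind this lipophilic compound. A 200 µL well will hold 2 nmol of it, while a myotube layer containing 10 to 20 µg of protein has only a few nanomoles of phospholipid. If even a tenth of the drug enters the cells, their membranes could be heavily loaded. Selectivity at nanomolar concentrations says little about what the respiratory chain will tolerate under those conditions.

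There is therefore a real risk that your direct reference also disturbs mitochondria. Inhibition of electron transport would lower basal and ATP-linked respiration together, whereas uncoupling would raise leak and could leave basal respiration looking normal or high. I can't tell you whether either will happen, or how strongly, but I would not assume 100% of DMSO.

Matched DMSO takes care of the solvent, and protein normalisation and independent differentiations cover much of the culture variation. None of those removes a reproducible drug effect. Nor will phospho-ACC settle it, because it rises with both direct activation and mitochondrial stress. You could end up rejecting sound plates, or calling weak mitochondrial inhibitors direct activators because they resemble your reference.

Before the batch is dispensed, run MK-8722 at 0.1, 0.3, 1, 3 and 10 µM in the exact assay medium, alongside DMSO and phenformin, with your parallel blot. Choose the lowest concentration that gives nearly maximal phospho-ACC while leaving leak and maximal respiration intact. At that dose I would expect, with moderate confidence, basal and ATP-linked rates within roughly 15% of DMSO. Give the facility that concentration, with acceptance ranges taken from its measured spread across three differentiations.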